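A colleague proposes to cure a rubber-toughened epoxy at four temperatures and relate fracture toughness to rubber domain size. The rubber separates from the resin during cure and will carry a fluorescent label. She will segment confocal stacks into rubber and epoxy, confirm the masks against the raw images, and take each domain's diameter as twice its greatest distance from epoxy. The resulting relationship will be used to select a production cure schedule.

The plan needs a look inside the domains. Rubber domains can contain occluded epoxy, and an accurate mask preserves it. The distance calculation then measures to the occlusion. One of diameter d at the centre of a sphere of diameter D reduces the answer to (D − d)/2, so even a tiny one costs about half. If occlusions form mainly at one temperature, they could explain much or all of an apparent drop in size there.

She should examine the coarsest stacks from each cure, tracing epoxy islands through successive slices to distinguish them from connections to the surrounding resin. If none are enclosed, her plan stands.

If some are, she can try filling fully enclosed epoxy in 3D on duplicate masks and recalculating all four cures alike. Occlusions intersecting a stack face will remain, so the results need comparing with manual diameters that ignore occlusions, with occlusion-free stacks as controls. Hand measurements should be labelled as estimates, and phase fractions should come from the untouched masks.

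I recommend approving the work with this inspection placed ahead of the toughness fit.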